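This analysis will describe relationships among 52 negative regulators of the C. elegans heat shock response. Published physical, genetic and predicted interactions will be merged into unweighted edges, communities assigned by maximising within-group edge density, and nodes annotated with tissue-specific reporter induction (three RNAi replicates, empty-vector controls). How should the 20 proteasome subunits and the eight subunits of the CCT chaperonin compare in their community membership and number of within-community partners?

The proteasome and CCT subunits should fall into two separate communities, with proteasome subunits having more within-community partners. Each set forms a stable complex whose members are extensively linked in interaction databases, so a proteasome subunit can have up to 19 partners from its own complex and a CCT subunit up to seven, plus any other regulators assigned alongside them. Although the algorithm would also partition a random network, chance could explain these groups only if their connections were weak or diffuse, and these are nearly fully connected sets corresponding to known assemblies. The higher proteasome count will be read as reflecting complex size, without implying greater regulatory importance.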